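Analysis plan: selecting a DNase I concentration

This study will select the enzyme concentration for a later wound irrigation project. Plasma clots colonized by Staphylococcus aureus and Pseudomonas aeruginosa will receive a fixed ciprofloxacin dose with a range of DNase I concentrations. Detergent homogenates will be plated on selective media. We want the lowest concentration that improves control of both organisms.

Because DNase I increases S. aureus colony counts in this model, the raw dose curve could exclude useful concentrations. The increase probably reflects clusters separating into cells that each form a colony.

Every concentration, including zero, will therefore be tested with and without ciprofloxacin. Enzyme-only shifts will be reported without subtraction, as they may contain real growth. The endpoint will be each species' count per whole biofilm, including cells recovered from fluid and rinses and washed free of drug.

Before curves are fitted, a washed homogenate never exposed to enzyme will be split between DNase I and buffer, incubated too briefly for growth, examined microscopically and plated. Similar counts with few clumps in both halves will support the existing processing. Persistent clumps will prompt stronger dispersal. If clumps shrink and counts climb, we will first try brief digestion of washed samples from all arms, verifying that dispersed cells survive it.

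Using suspensions with matching clump sizes, we will select the lowest concentration that brings both species clearly below ciprofloxacin alone.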